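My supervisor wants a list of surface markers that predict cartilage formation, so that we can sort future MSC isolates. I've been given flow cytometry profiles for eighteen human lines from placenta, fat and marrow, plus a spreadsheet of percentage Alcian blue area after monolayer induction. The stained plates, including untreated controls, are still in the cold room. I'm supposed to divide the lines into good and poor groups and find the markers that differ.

I should rebuild the groups from extracellular blue before testing any marker. Poor cartilage formers can stain strongly inside their cells, so grouping by total area could have us sorting for the wrong trait.

I'll reimage coded wells in brightfield and phase contrast, counting a field only when blue extends between and beyond cells. A line is provisionally good if its fraction of these fields repeatedly beats its control's. Blue cell bodies alone mean poor, however dark. This readout is unvalidated, so I'll check the groups in 3D before calling any marker predictive.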